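How do I know that I have broken only one thing? A bacterial small RNA can use the same bases to grip two sites on a messenger. Mutating them releases both, so repairing just one site can make a real interaction seem false.

Likewise, a double mutation used to abolish lipid binding keeps the protein TKS5 off endosomes, mainly because it also abolishes association with a membrane protein. In each case, an uncounted second loss decides the result.

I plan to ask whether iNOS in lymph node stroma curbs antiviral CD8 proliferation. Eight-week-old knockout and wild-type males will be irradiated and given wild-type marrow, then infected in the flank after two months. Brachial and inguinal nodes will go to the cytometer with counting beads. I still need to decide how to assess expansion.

My intended loss is suppression. The counterpart of the second RNA site, or the protein partner, is recruitment into the node. Neither analogy could tell me this, but irradiated iNOS-deficient hosts can stop trapping lymphocytes while intact knockouts swell normally. Although that rests on few animals, it could make a gene that restrains the response appear necessary for it.

I have no single substitutions to separate these functions, so I must measure trapping. I will keep uninfected controls for each chimera and for unirradiated mice of both genotypes. Around day 4, I will compare their infected-to-uninfected cellularity ratios before looking at specific cells. If knockout hosts stay near one while the others swell, I will record the stromal question as unresolved.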